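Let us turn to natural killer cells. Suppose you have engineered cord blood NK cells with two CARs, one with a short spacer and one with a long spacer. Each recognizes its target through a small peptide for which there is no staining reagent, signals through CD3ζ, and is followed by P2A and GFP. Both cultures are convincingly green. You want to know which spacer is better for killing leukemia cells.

Most of you would plate equal numbers of green cells. But what does green tell you? It tells you that GFP has accumulated. The receptor is a separate protein with its own fate, and it can be nearly absent in just one of those cultures. You would then blame spacer length for an expression failure. We do not know how common this is, so look at each construct first.

Lyse both cultures and some untransduced NK cells, run equal protein on a reducing gel, and blot for the cytoplasmic part of CD3ζ. That works whatever the binder or spacer. NK cells have their own CD3ζ near 16 kDa, and the CAR appears as an additional, heavier band. Divide its unsaturated signal by your loading control and then by the GFP-positive fraction. You now have a rough measure of total receptor per transduced cell, although it does not prove surface display.

If the values are similar, go ahead and match green cells. If one receptor is barely there, more cells will not repair the comparison. Sequence that plasmid and retest without the GFP cassette.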